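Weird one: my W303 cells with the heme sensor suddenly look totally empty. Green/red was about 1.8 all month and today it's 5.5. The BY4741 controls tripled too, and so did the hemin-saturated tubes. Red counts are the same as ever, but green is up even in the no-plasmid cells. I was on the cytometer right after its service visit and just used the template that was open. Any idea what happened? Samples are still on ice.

The green detector gain is almost certainly higher, from the service or that template. Heme loss wouldn't brighten no-plasmid cells or shift the saturated tubes.

1. Keep the samples cold and dark, and compare green voltage, filter and area versus height settings with last month's files.
2. Restore your settings and rerun the no-plasmid, saturated and untreated tubes. If they match your old values, run everything.
3. If green stays high, the service probably changed laser power or alignment. Lower the gain until your usual beads or controls match, and tell the facility.

Today's data should be usable as percent bound if green stayed on scale and you have depleted and saturated controls at the same settings. Save your own template afterward.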